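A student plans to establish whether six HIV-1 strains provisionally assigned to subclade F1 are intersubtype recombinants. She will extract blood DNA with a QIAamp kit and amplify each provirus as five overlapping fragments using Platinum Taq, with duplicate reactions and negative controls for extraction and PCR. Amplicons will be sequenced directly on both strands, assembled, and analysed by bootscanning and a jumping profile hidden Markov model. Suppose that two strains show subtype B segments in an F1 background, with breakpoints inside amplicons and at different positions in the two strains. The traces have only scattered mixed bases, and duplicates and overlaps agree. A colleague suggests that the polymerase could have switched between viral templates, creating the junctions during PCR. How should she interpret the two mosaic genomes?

Let's start with what a direct sequencing trace responds to: the majority base at each position across all the amplified molecules. Taq can switch templates when an unfinished strand primes on a different genome, but to create an F1/B junction we need both F1 and B templates in the tube, from dual infection or contamination.

What would we see if there were no recombinant, only those two parents? We would expect dense mixed bases wherever the subtypes differ, or different subtypes in overlapping amplicons if the primers favoured different parents. Switching would add assorted chimeras, each a minority. For one to dominate the trace, it would have to arise very early and outgrow its parents, then do so again at the same position in the duplicate.

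Instead we have scattered mixed bases, consistent with ordinary variation within a patient, and agreement between duplicates and overlaps. The breakpoints lie inside amplicons, so we haven't created them by assembling fragments from different viruses. Their different positions also argue against a shared contaminant.

We should therefore read both as genuine F1/B recombinants, with PCR switching very unlikely. Their different structures suggest separate recombination histories, and she can report them as unique recombinant forms unless they match a known circulating form.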